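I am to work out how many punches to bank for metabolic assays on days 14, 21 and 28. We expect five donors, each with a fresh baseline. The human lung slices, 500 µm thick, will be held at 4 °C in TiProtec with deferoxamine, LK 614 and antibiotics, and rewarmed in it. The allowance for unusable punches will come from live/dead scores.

Donor variation is the obvious concern, but individual baselines take care of differing starting activity.

I am less happy that "usable" is defined by something easier than the intended use. Yields estimated that way run high, because whatever fails at a later step still gets counted. Gene editors meet this when a separately driven reporter lights up cells that make almost none of the corrective protein. Plating more of those cells solves nothing.

My equivalent would be budgeting on 60% viability at day 28 and getting punches with a tenth of their original activity. Without the two iron chelators they would stain the same but keep about half. The formulations match at day 14 and differ about twofold at day 21, so I could also mistake an additive's effect for unavoidable ageing. Perhaps chelation removes iron that cells need, though that is unproven and the donors behind these figures are few.

I will drop both chelators throughout the series. Triplicates at baseline and three storage times make twelve punches per donor, before spares. For the first donors I will add nine with chelators, randomized from the same slices. At each time point they all get three hours at 37 °C and two hours of Alamar Blue, and retained activity will fix both the formulation and my allowance.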